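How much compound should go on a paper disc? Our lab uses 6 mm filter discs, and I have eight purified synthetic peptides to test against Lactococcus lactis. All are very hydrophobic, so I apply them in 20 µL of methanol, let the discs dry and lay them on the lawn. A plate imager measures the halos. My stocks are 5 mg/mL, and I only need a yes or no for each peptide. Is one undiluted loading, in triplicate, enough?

It can give you a yes, but it cannot give you a reliable no. Your undiluted disc carries 100 µg. You would expect excess peptide simply to keep the nearby agar saturated and give a maximal halo. However, a hydrophobic peptide can clear well at a low loading and show nothing at ten times as much.

That behavior is documented only narrowly, in wells, and is unexplained. Discs also depend on peptide moving from a concentrated source into agar, so check for it in your own setup.

1. Most importantly, cover a wide span. Prepare 0.0025, 0.025, 0.25, 2.5 and 5 mg/mL solutions. At 20 µL per disc, these deliver 0.05, 0.5, 5, 50 and 100 µg. Record both mass and concentration, dry all discs alike, and include one with only methanol.
2. Follow up with a twofold series above and below whichever loading works best. Fill any gap between the heaviest disc that inhibits and the next one up.
3. Set the discs far enough apart for your biggest halo plus a margin. Do not assume that the heaviest disc needs the most room.
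4. When a heavy disc does nothing, put a fresh one on the same plate as an active dilution of that stock. A halo around the dilution alone rules out degraded peptide and unresponsive cells.
5. Keep discs without halos in the imager's export and in your plots. State the smallest effective loading, the best and the largest effective loading, and do not force a saturation curve through a downturn.

If you see a downturn, look for precipitate and try a broth series, reading all concentrations. Continued inhibition in concentrated broth would hint at poor delivery on the plate, although these checks are not validated. Write "no activity detected" only when the entire span is blank.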